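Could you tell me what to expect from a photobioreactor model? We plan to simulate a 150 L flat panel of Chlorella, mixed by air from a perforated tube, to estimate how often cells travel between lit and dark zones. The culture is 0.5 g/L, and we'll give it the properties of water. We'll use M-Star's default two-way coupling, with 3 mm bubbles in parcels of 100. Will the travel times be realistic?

Most people would query the viscosity, but Chlorella this dilute flows essentially like water. I'm more interested in the fact that your only source of stirring is represented in bundles. Unless a bundle passes on the summed force of its members, a model can contain the right amount of everything and still be underpowered.

Your bundles are the parcels, and under M-Star's square-root default, 100 bubbles push like ten. I therefore suspect that the cells will travel too slowly, and that you'll overestimate their spells in darkness and prescribe more air than they need. In pilot airlifts, even parcels of 50 roughly halve circulation while leaving kLa almost unchanged. I can't give you the size of the error in a flat panel.

Look up the third-law coupling exponent in your installation, and if it is 0.5, set it to 1 so that every bubble's force counts. That restores individual-bubble velocities in pilot airlifts. It can be unstable at industrial scale, so watch the free surface if you later enlarge the model. To settle the matter for your geometry, simulate a smaller panel with both parcels and single bubbles. Time-averaged velocity and holdup should each agree before you extract any light histories.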